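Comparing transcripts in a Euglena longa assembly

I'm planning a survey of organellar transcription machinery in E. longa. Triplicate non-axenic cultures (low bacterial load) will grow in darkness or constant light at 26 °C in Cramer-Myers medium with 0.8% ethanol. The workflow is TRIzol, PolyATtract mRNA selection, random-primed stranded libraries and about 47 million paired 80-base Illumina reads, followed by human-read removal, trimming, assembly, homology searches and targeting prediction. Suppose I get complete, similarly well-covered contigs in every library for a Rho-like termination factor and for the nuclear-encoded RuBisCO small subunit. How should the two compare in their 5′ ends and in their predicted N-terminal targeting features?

E. longa retains a non-photosynthetic secondary plastid bounded by three membranes. Nuclear-encoded proteins reach it through the endomembrane system, so they need a signal peptide followed by a transit-peptide-like region. Many euglenid nuclear mRNAs also receive a common short spliced leader by trans-splicing. The RuBisCO small subunit provides a reference for both features.

Rho is a characteristically bacterial protein, so could this contig come from bacteria in the culture? That would require one transcript from a sparse population to survive poly(A) selection, which strongly depletes bacterial mRNA, and still match an algal transcript's coverage in every library. This is very unlikely, and the sensible reading is an algal nuclear gene.

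Its probable destination follows from its function. Rho acts on bacterial-type multisubunit RNA polymerase, which the plastid retains, whereas mitochondrial transcription uses a phage-type enzyme. The plastid is therefore where a Rho-like factor would be expected to work.

The two should thus look alike in both respects. Both complete transcripts should begin with the same spliced leader, or its 3′ portion if assembly trims the terminal bases, followed by their own untranslated sequences. Both proteins should have a plastid-targeting N-terminal extension, differing in sequence but comprising a signal peptide and a transit-peptide-like region, commonly followed by a hydrophobic stop-transfer segment.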